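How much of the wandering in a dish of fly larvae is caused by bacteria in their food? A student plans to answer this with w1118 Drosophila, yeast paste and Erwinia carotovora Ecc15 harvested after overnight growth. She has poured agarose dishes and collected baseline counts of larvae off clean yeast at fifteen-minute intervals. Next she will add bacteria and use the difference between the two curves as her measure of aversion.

Run both curves on nutrient agar, and let the food stand there for 30 minutes before the larvae go in.

The reason emerges from a simple model. At a given time, let b be the fraction off food anyway, and let a be the fraction of the remainder driven off by bacteria. The observed fraction is f = b + (1 − b)a, so a = (f − b)/(1 − b).

This correction removes background wandering, but a still depends on both larval sensitivity and the amount of cue. If either is absent, a is zero. Overnight cells are in stationary phase and seem to need the plate's nutrients to generate the cue, even when embedded in yeast. Thus a stays near zero on agarose, whereas on LB a heavy dose drives most larvae away within a few hours. Subtraction and replication cannot restore a missing stimulus, and colony counts show only that cells are alive.

To obtain an interpretable value, pour plates containing 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. Bring the bacteria to OD600 200 in PBS and combine 100 µL with 0.5 g of yeast, roughly 500 µL. Suspension OD times suspension volume divided by yeast volume gives a nominal density of 40. Settle the dose in a pilot, as 20–40 acts quickly and 5–10 more slowly.

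Deposit 100 µL per plate and allow the half-hour rest at room temperature. Add 40 or more rinsed second instars, keep them in the dark and count for at least 150 minutes, with triplicates on three independent occasions.

Measure b afresh on LB. Heat-killed Ecc15 and harmless E. coli at matched density on LB should both give a near zero. Finally, test the live paste on agarose alongside LB. The metabolic explanation remains an inference, but this pairing checks the plate's contribution directly.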